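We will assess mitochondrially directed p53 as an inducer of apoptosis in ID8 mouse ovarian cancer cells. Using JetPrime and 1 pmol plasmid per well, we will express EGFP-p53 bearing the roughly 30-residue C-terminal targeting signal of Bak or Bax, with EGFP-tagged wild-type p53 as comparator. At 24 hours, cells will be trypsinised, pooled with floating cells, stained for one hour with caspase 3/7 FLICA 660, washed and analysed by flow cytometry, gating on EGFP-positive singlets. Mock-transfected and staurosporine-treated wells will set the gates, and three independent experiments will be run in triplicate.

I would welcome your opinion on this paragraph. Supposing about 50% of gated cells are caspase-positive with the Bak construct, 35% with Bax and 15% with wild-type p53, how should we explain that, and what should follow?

If this experiment misled you despite good controls, the likeliest place would be in crediting the death to p53. Mock and staurosporine wells show that the stain works, but cannot show whether loading mitochondria with an anchored EGFP protein is itself harmful. To explain your result, that would have to add 35 percentage points with Bak and 20 with Bax. EGFP is shared by all three constructs, and these short tails lack the BH3 domain and the core helices through which Bak and Bax oligomerise. Some stress at high expression is plausible, but I would not expect it to account for differences this large at 24 hours.

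The other unseen step is entry into the EGFP gate. Equal moles of plasmid need not give equal protein, and ruptured cells may lose soluble p53 more readily than an anchored version. However, making a true 50% look like 15% would require losing over 80% of the caspase-positive wild-type cells. FLICA detects caspase activation before membranes rupture, and you retain the floating cells, so that is unlikely. Expression differences could more easily affect the smaller Bak versus Bax gap, which you can examine at matched EGFP intensity.

I would read the result as mitochondrial targeting making p53 a stronger inducer of apoptosis in transfected ID8 cells at 24 hours, by about 3.3-fold with Bak and 2.3-fold with Bax. The likely explanation is direct activation of Bak or Bax and neutralisation of proteins such as Bcl-xL, bypassing transcription. The Bak signal may do better because it inserts constitutively, whereas Bax targeting tends to be less complete.

Take the Bak construct forward, and add EGFP-Bak-tail and EGFP-Bax-tail constructs lacking p53 before stating that the killing requires p53. I expect them to lie near EGFP alone. Then confirm mitochondrial localisation and test the mechanism with a p53 variant defective in Bak binding.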